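Unrelated objects can have the same outline, so counting by outline overcounts the target.

In bacterial cultures attacked by viruses, mutants lacking the matrix that binds a biofilm can form large clumps anyway. Image software scores these as biofilm, masking the defect, unless oversized objects are excluded.

In stained pollen, small blobs that are probably escaped cytoplasm can pass for living grains. They raise the apparent viability of certain varieties, unless the minimum size for a living grain is set above theirs.

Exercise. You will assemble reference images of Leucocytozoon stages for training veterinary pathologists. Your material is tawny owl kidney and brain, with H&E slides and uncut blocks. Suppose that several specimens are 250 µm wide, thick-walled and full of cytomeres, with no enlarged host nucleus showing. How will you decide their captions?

Solution. These specimens offer only an appearance, which different structures can share. The megalomeront corresponds to the true biofilm or grain, and a vessel crowded with small meronts to the clump or blob. Captioning by eye could teach trainees to overcall megalomeronts and miss blocked vessels. A size cutoff won't help this time, because a cluster can match a megalomeront.

Find out whether each apparent capsule belongs to a vessel. Stain the next section for smooth muscle actin, then inspect for lining cells, luminal erythrocytes and branches. Write "intravascular meront cluster" where staining and anatomy agree, "megalomeront" where further levels reveal one host cell with a giant nucleus, and otherwise "stage undetermined".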